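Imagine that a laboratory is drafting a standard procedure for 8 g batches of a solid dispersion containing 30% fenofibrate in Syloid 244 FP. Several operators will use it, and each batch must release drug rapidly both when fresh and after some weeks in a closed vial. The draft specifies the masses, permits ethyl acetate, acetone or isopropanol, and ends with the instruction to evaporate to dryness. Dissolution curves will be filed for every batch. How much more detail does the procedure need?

A procedure for this dispersion must state the temperature and pressure of evaporation. Told simply to evaporate, many operators will choose 40 °C and vacuum. Their powder will typically release about 25 percentage points less drug across a two-hour test than powder made by atmospheric boiling. This choice outweighs the solvent in its effect on initial release, although the cause remains open.

Write solvent removal and drying as separate operations.

1. Dissolve fenofibrate (2.4 g) in ethyl acetate (100 mL) and add the silica (5.6 g).
2. With the apparatus vented to the atmosphere, evaporate at 77 °C and 50 rpm. Allow up to 30 minutes.
3. Confirm that no liquid is visible before connecting the vacuum.
4. Dry for 30 minutes below 10 mbar.

Remove the alternative solvents from the draft. Material from boiling acetone loses release during storage, while isopropanol produces more crystals and slower release.

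Base batch acceptance on non-sink dissolution, since an amorphous result does not guarantee speed. Require each operator to record the bath temperature, the vent position and the time at which vacuum was first applied.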